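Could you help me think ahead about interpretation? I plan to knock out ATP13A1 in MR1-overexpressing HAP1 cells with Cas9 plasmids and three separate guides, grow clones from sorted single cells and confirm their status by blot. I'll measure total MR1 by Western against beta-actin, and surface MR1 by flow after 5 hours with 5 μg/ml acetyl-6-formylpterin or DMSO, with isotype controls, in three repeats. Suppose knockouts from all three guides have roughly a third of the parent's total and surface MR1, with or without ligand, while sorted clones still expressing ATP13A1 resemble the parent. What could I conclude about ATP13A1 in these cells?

My first question is whether these cells suit a clonal knockout comparison. The method assumes that the gene can be fully disrupted and that single-cell descendants otherwise resemble their parent. HAP1 cells are near-haploid, which makes disruption easy, and the blot will confirm loss of the protein. However, they can become diploid, and an overexpressed transgene can vary between clones.

So could off-target cuts or cloning peculiarities produce this result? Either could lower MR1 in one clone. But three different guides are very unlikely to share an off-target site that controls MR1. Clonal variation would have to produce a similar threefold drop in the knockouts from every guide while sparing the ATP13A1-expressing clones that also went through sorting. Those clones match the parent, so I think both explanations are unlikely.

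I also wonder whether overexpression has saturated the ligand response or the export machinery, making surface staining a poor guide to abundance. That would matter if flow and Western disagreed, but both fall by the same factor, and the deficit appears with DMSO too. Overexpression limits how far I'd generalise to endogenous MR1, without weakening the comparison in this line.

I would conclude that ATP13A1 is needed to maintain normal MR1 levels in these cells, with its loss reducing total and surface MR1 by about two-thirds. Because surface MR1 falls in proportion to total, the simplest explanation is a smaller supply of protein, with no need to invoke a separate trafficking defect. The remaining MR1 responds to acetyl-6-formylpterin by about the same fold as in the parent, so ATP13A1 is not essential for that response. A role in MR1 biogenesis or stability fits ATP13A1's location in the endoplasmic reticulum, but these data don't establish direct action or separate reduced synthesis from faster degradation. MR1 mRNA measurements, pulse-chase labelling and rescue with wild-type versus ATPase-dead ATP13A1 would address the mechanism.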